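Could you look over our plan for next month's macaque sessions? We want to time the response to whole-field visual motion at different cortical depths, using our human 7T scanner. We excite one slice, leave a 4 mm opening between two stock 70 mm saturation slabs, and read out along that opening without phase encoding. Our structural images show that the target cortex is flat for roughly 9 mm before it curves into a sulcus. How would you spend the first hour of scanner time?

Each point in such a recording is the sum of all signal surviving across the slice at that readout position. Thick slabs have gradual edges, so your 4 mm opening could collect signal from the sulcus too, mixing depths. I would spend the hour measuring the real width.

Acquire phase-encoded images at your functional timing, first without slabs and then with a +5 mm gap. Reduce the gap G stepwise, placing the slab centres at ±(70 + G)/2 mm. Some scanners already deliver roughly 7–9 mm at +4 mm, whereas others get there only when the slabs overlap. Go into overlap only while the centre keeps enough signal, because you are suppressing your target as well.

From about ten averaged cross-line profiles per image, obtain the half-maximum width, the retained centre signal, and the fractions of signal outside that width and outside your intended 4 mm. Keep the narrowest setting with adequate temporal SNR, and quote its measured width.

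A realistic 6–9 mm may fit your patch. Reaching 4 mm calls for custom thin, sharp inner bands backed by thick outer ones.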